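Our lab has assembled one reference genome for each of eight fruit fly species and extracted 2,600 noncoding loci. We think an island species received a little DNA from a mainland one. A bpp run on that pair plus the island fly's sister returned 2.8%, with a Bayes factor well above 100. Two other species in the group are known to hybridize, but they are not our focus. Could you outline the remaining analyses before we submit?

Run all eight species before submitting, both with and without the major gene flow elsewhere in the group. When each species contributes one sequence, support for a few percent can switch on or off with either the species set or the events modelled.

Start those runs today on a fixed tree, splitting the loci into random halves. Test your hybridizing pair in both directions with `thetamodel = linked-msci`, and look for ancestral and sister-lineage exchanges too. Meanwhile, try other third species, and fit sets of about five that include the hybridizing pair, again with and without the major events.

For each direction, use a uniform prior on the introgression probability φ and calculate B ≈ 0.01/Posterior(φ<0.01), then repeat with 0.001 in both places. B>100 indicates support, while B≤0.01 indicates rejection. Put every estimate, interval and B in one table.

Keep the claim only if support survives throughout, including with all eight. Disagreement means unresolved, as no species set is known to be the right one. More island flies, with phased sequences, might then help, though this is untested.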